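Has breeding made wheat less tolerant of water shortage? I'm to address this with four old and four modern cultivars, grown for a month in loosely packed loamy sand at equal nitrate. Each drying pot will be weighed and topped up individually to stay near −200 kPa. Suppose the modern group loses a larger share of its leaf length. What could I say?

The standard complaint, that vigorous plants drain their pots sooner, is met by the individual topping up. Yet equal treatment isn't necessarily a single treatment: setting one property of an environment can drag another along. Groups that differ in their response to the passenger then seem to differ in their response to the thing I set.

I set moisture, and soil strength comes with it. I could end up accusing breeders of losing tolerance of water shortage when their cultivars simply react more to obstructed roots.

Resistance in loose loamy sand can roughly triple, from 0.3 to 1 MPa, at this dryness. That passes the 0.75 MPa at which fully watered wheat makes shorter leaves and fewer tillers. The evidence on rankings is indirect, but mine may mainly reflect impedance.

So I could say only that these modern cultivars are more sensitive to moderate soil drying. To go further, I'll take penetrometer readings, look for thickened roots in dry pots, and see whether the same split appears in wet sand loaded to 0.75 MPa, against controls at 0.2 MPa.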